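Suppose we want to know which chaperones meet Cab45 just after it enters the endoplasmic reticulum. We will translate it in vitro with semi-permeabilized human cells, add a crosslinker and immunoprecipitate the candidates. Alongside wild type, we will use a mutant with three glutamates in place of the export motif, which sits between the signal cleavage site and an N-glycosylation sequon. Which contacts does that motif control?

You can't tell from that pair, because you have changed two things. In this system, the glutamate mutant gets no glycan. Its sequon is intact and its signal peptide comes off, yet it runs below wild type, level with Cab45 whose acceptor asparagine has been changed to glutamine. Some chaperones recognize glycans, so a missing contact could simply reflect missing sugar.

The most useful thing you can do is put that Asn-to-Gln change into both constructs. Real motif effects can still show up: with neither protein glycosylated, the mutation still disrupts binding to the export receptor SURF4.

Now, labs don't all get the same result with acidic substitutions, and some such mutants keep their sugar, so test the constructs in your own freezer.

First, find the protein enclosed by membranes. Set aside an untreated sample. On ice, give the rest 0.5 mg/ml proteinase K for an hour, 250 U/ml benzonase for ten minutes, and 6.25 mM fresh PMSF for three minutes. Dilute 1:10 in 1% SDS with 100 mM Tris, then alternate heating at 95°C and vortexing for three minutes. Read the bands that survive.

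Next, run wild type and mutant on one long gel, with and without PNGase F, which removes N-glycans. Make sure wild type drops. Does the mutant drop just as far? Then it has its glycan, and a direct comparison is fine. Does it drop less, or stay put, with the digested bands lining up? Then it is cleaved but missing a glycan.

If you still can't tell, add Asn-to-Gln versions of wild type, the mutant and a cleavage-blocked protein. Cab45 is near 45 kDa, so run the 17 or 26 kDa marker off the bottom. A cleaved, unglycosylated mutant matches its own Asn-to-Gln version and sits below the uncleavable one.

For our survey, then, we will crosslink the two Asn-to-Gln constructs.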